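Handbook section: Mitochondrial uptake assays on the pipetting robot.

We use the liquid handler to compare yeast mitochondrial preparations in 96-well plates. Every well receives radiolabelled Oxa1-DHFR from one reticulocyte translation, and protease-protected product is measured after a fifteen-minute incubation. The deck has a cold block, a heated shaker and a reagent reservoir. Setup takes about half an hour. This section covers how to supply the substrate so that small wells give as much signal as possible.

1. Load untreated lysate into the cold block. Do not make a urea stock from an ammonium sulfate pellet. Despite unfolding DHFR, that treatment can reduce import with strong presequences like Oxa1's, probably by removing bound targeting factors.

2. Keep it out of bulk buffer, because highly diluted precursor aggregates within about ten minutes at 30°C. If predilution is unavoidable, include purified TOMM34 at 3 mg/ml. Albumin is no substitute.

3. Dispense mitochondria first, about 50 µg per well, with 2 mM ATP and 2 mM NADH. Warm for ten minutes at 30°C so they are ready to import.

4. Deliver lysate last, starting at 1% by volume, and mix immediately so the precursor meets mitochondria before aggregating.

5. Stop by diluting tenfold into ice-cold 0.6 M sorbitol, 20 mM HEPES-KOH, pH 7.4. Digest with proteinase K (100 µg/ml, 30 minutes on ice), including depolarised wells because folded DHFR can resist digestion.

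6. Run new substrates both untreated and denatured, since presequence length alone cannot predict the response. Adopt urea only where absolute protected signal improves.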